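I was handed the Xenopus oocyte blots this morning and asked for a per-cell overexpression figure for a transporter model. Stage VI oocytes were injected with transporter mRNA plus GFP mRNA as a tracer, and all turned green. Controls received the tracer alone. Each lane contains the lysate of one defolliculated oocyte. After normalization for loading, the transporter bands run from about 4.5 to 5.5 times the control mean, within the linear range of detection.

Can I use a band ratio as a cell's level? That goes wrong when a lysate pools many cells and only some have accumulated the protein. The ratio then understates the responders and overstates the rest. Green fluorescence everywhere wouldn't reassure me, since GFP can be translated and degraded differently from a transporter. With a piece of tissue, I would stain for the transporter and count positive cells before going further.

Here, though, a lane is one oocyte, and an oocyte with its follicle layer removed is one cell. These bands already measure the protein of interest cell by cell. An oocyte that failed to respond would have shown up as a lane near the control level, and all of them are near five. There is no hidden mixture to resolve, so I have no reason to add a stain or a correction.

I'll do the ordinary analysis. I will average the normalized ratios, give their spread, and pass on roughly fivefold total transporter per cell, along with the individual values for the model.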